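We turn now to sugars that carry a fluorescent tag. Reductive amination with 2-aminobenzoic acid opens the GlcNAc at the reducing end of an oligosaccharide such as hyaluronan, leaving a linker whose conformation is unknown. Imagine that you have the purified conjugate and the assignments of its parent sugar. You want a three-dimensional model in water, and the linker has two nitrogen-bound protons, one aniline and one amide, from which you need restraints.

The decision that matters most is pH, and you should look much higher than feels natural. Habit says 6. Generic exchange rates say 7.5 to 8, with the amide vanishing above 9. Your first candidate should nevertheless be 9.4. The aniline NH seems to exchange by protonation even in mild base, and the sugar amide lasts longer than predicted.

Why not calculate the answer? The rates are equal at pH = [pKw + log10(kA/kB)]/2, where kA describes acid catalysis at the aniline and kB describes base catalysis at the amide. Misjudge each tenfold and you can miss by a whole unit.

First, dissolve the conjugate in 95% H2O and 5% D2O. Second, collect 1D spectra from pH 6 to about 10 at the temperature of your planned NOESY, crowding the points above 8.5. Try cooling if the peaks are marginal. Third, watch each linker NH separately from the other amides, remembering that an exchange rate k broadens a line by about k/π hertz. Acquire the NOESY where the worse of the pair is at its best.

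Fourth, assign protons and carbons both there and at pH 6. Negligible differences support one structure throughout that range, while large ones warn that you may have only the alkaline form.

Fifth, compare your shifts with the parent sugar's. Unchanged residues can keep their known conformations. The opened ring needs its own NOEs and three-bond couplings, and you should fit it with several conformers. Sixth, measure NH temperature coefficients. An aniline value of only about −2 to −3 ppb/K suggests a hydrogen bond to the ortho carboxylate.

Remember that 9.4 rests on a single hyaluronan tetrasaccharide and may move with buffer and temperature. Lower pH may still give useful restraints. Screen again for other tags, especially the 3- and 4-amino isomers, which lack that hydrogen bond, and spare unmodified reducing sugars these conditions, because base can epimerize or degrade them.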